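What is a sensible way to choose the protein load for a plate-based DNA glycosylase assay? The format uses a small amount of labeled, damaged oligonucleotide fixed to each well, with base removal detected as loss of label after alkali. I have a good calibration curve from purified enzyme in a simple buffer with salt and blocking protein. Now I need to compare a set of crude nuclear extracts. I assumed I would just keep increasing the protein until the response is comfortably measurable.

Best answer: That works for purified enzyme, but with extract you first need competitor DNA. Every increase in extract also adds proteins that bind DNA. With little else to bind, they appear to shield the oligonucleotide from the glycosylase, even with moderate salt and blocking protein. For uracil excision, expect little activity up to about 0.5 µg per well and growing inhibition beyond it, while your calibration looks perfect.

Start by adding herring sperm DNA at 1 µg/ml to samples and calibrators alike. This matters more than anything else below. That amount suits 100 mM NaCl and wells coated with 100 µl of 0.5 nM oligonucleotide. For other conditions, vary the competitor against your heaviest protein load and take the smallest amount that gives maximal cleavage with an unchanged calibration.

Next, expose some wells to extract and follow with excess purified glycosylase before the alkali step. Compare them with wells given only that enzyme. If the extract-treated wells retain more label, some substrate is probably still hidden.

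To quantify, model the calibrators' retained signal as y = A·exp(−Bx) + C. Here x is activity, A is the removable signal, B sets the steepness and C is the floor. Each unknown is then x = −ln[(y − C)/A]/B, provided it is well clear of the floor.

Now choose your load from a dilution series, staying where activity per microgram is constant. With competitor, this range can extend to several micrograms. A downward drift calls for another accessibility check. For low but proportional uracil excision, replacing U:A with U:G should speed things up roughly fivefold.

Finally, establish specificity. Undamaged oligonucleotide should stay intact, and where UNG is the main enzyme, uracil glycosylase inhibitor should abolish most of the response.

Shielding is an inference, and the evidence for the threshold is narrow. Extra substrate or DNA in your extracts could push it higher, so let your own dilutions decide.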